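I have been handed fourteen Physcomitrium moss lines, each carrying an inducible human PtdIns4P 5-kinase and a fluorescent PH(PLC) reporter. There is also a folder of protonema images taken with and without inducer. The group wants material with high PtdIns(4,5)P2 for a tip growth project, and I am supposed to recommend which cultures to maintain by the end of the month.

A quick ranking by membrane brightness could put the strongest producers in the bin. In Arabidopsis roots, this reporter can sit in the cytosol while the kinase drives PtdIns(4,5)P2 far upward. Nobody has settled whether competing proteins or rapid turnover are responsible. I do not know that moss does the same, but these pictures cannot tell me, even if there is plenty of free reporter.

So my main decision is to measure lipids in all fourteen before dropping any. Comparing those values with the images will also show me whether the reporter works here.

First, I will set up each line and the parent with inducer and with solvent alone, using at least three replicates of similar amounts of tissue. The seedling recipe uses 10 µCi of ³²P-orthophosphate per sample for about 20 hours. I will start there and check that it labels moss adequately. Then I will extract lipids, separate them by thin-layer chromatography, and read the plates on a phosphorimager.

Next, I will divide PtdInsP2 and PtdInsP by total labeled phospholipid and work out induced/mock values for each, plus PtdInsP2/PtdInsP. I want lines that resemble the parent before induction and reproducibly exceed its response in both PtdInsP2 and the ratio. I will try twofold as a cutoff, remembering that it is unvalidated and must suit my scatter.

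The keepers then get a dose and time series. I should see product climbing as substrate drops, and I will choose the shortest treatment that does the job.

For supporting images, I will add PH(FAPP1) in another color and see whether induction releases it from the plasma membrane. I will not rank by that.

My recommendation must mention that the plates do not resolve isomers, that bulk extracts dilute changes confined to tip cells, and that growth effects might also come from losing PtdIns4P.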